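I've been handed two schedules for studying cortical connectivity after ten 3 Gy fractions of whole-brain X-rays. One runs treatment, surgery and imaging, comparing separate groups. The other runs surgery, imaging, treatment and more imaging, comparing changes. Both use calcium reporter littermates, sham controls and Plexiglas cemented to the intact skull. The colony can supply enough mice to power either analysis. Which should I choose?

Most people would worry about between-mouse variation in the first, but we have the numbers to cover it. What bothers me is that the second exposes part of the detection system to the treatment. Anything that impairs the making or delivery of a signal can be mistaken for an effect on its subject. Prolonged, high-dose MG132, given to stop an introduced protein's destruction, can inexplicably deplete its RNA, so the blot stops being a fair test of degradation.

For me, the vulnerable step is light crossing the window. A worse view means noisier traces and weaker correlations, which I'd report as disconnected cortex.

This X-ray course can compromise an attached Plexiglas and cement window. The evidence is only preliminary and the cause unknown, but neither baseline nor shams would control for it. I'll choose the first schedule, irradiating before implantation and relying on randomized unirradiated littermates for comparison. Both groups will get windows about 7–14 days after the last fraction, health permitting, and be imaged together around days 28, 56 and 84.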